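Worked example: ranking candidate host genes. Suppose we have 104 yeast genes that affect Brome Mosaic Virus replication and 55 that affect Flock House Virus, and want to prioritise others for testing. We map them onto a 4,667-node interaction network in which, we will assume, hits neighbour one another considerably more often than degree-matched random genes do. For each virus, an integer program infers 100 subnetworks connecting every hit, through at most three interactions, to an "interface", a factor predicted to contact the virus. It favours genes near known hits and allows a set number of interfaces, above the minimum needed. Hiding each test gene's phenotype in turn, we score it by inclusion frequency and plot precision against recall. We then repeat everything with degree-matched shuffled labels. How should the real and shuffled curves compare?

A hidden gene is included often when it lies near the remaining hits or helps connect them to an interface. Because real hits cluster, a hidden hit tends to have such neighbours. Degree-matched shuffling removes that clustering while preserving any advantage of being well connected. Spare interfaces could let extra genes into the subnetworks, but both runs have the same allowance, and it reveals nothing about the hidden label. The real curve should therefore lie above the shuffled curve for both viruses, most clearly at low to moderate recall, with the curves converging towards full recall. Shuffled precision should stay near the fraction of test genes that are hits, or somewhat higher if hits tend to be hubs. The Flock House curves will be noisier, with only 55 hits.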